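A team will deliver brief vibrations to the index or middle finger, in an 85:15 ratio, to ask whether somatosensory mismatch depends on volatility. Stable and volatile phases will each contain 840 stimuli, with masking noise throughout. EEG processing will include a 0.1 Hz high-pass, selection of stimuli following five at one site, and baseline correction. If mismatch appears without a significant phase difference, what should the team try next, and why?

Model answer. The design asks a heavily pruned dataset to resolve how an effect varies. Showing that the effect exists is much easier, since it is larger and can draw on all conditions together. Its variation must be estimated from separate, noisier portions, so success on the first test says little about sensitivity on the second.

The pruning here is the demand for five touches to one finger, which leaves about 56 deviants per phase before artefacts are removed. Slow drift adds further uncertainty. The team might declare touch insensitive to volatility when the measurement was merely too coarse.

For lightly filtered auditory EEG, the remedy is to require two identical predecessors instead of five. Whether two touches establish enough expectation has to be checked, but doing so needs no new recordings. The team should relabel both phases, treating any change of finger after at least two same-site stimuli as deviant and each run's third stimulus as standard. This should give about 107 deviants per phase. With preprocessing unchanged, a similar interaction estimate and a narrower interval would point to inadequate power under the original rule. Since recording has yet to begin, they should name two as primary now and retain five for comparison.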